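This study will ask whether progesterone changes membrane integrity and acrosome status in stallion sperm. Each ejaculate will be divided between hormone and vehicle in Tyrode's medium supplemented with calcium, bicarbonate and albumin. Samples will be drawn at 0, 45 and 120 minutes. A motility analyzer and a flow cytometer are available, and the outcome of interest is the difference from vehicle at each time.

Samples will be labeled for viability, fixed and disaggregated, in that order. Motile sperm agglutinate in this medium, so gating live-stained samples would discard them, lowering apparent integrity by roughly 20–30 points and raising total acrosome reaction. Dispersing them before labeling would damage their membranes.

Staining incubations will take place in darkness at room temperature.

1. Record total motility on a separate aliquot.
2. Dilute about twentyfold to one million sperm/mL in 1 mL of Dulbecco's PBS containing calcium and magnesium.
3. Incubate with 1 µL of fixable red amine-reactive viability dye for 30 minutes.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for six hours at most. For storage up to 48 hours, substitute wash buffer before refrigerating, because prolonged exposure inflates acrosome reaction.
5. Centrifuge, resuspend in 1 mL of wash buffer (calcium- and magnesium-free PBS, 2 mg/mL BSA), and recentrifuge.
6. Resuspend in 200 µL of 1% Triton X-100 for 10 minutes. This strength helps separate clumps.
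7. Add 800 µL of wash buffer, centrifuge, and resuspend in 133 µL of Accumax.
8. Stain for 10 minutes with 10 µL of FITC-PSA (about 37.5 µg/mL final, confirmed by titration), add 200 µL of Accumax, and acquire.

Viability-dye-dim sperm will count as membrane-intact and, because cells are permeabilized, PSA-dim sperm as reacted. We will compare intact, total reacted and live reacted percentages within ejaculates, reporting motility alongside because live reacted sperm may be immotile.

The principal check is percent intact minus percent motile, which should be near zero or positive, particularly in vigorous controls. Deficits much beyond four points will prompt microscopy. A gated fraction that rises as motility falls also suggests bias, and a high fraction proves little because each clump is one event.

Supporting evidence is limited to a few stallions and short incubations. Any extension beyond two hours or to another species will first be validated against motility and microscopy.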